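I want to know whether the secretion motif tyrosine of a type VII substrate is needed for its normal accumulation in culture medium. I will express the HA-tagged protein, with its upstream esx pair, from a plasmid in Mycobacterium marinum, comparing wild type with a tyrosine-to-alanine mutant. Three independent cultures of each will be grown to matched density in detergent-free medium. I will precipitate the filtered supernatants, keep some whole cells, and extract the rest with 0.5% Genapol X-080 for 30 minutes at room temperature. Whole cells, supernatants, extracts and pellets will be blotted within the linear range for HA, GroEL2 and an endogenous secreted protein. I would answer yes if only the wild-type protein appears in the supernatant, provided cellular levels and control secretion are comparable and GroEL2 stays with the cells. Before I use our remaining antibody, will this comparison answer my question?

A band in the medium can come from broken cells, so the first thing I would want to exclude is greater lysis in the wild-type cultures. Filtration removes intact bacteria, and GroEL2 staying with the cells makes appreciable leakage unlikely. Conversely, a missing mutant band could reflect poor expression or a generally impaired secretion system. You require comparable cellular HA and comparable secretion of an endogenous protein, which makes those explanations unlikely and also checks that precipitation worked. Supplying the upstream esx pair in both constructs reduces the risk that plasmid expression outstrips the substrate's partners.

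M. marinum can retain exported proteins in its capsular layer, particularly when grown without detergent. Could the mutant be exported but remain stuck there? It could, and that would matter if you were claiming from the supernatant alone that the tyrosine is needed to cross the envelope. Your question is about accumulation in the medium, however, and surface retention would still be a failure to accumulate there. Your Genapol extracts will help distinguish these routes anyway, with the pellets showing what remains and GroEL2 reporting damage during extraction. If even the wild type stays on the surface, you will see that, and your rule will not produce a false yes.

The tag is identical in both proteins, and the whole-cell lanes will show that each is detectable. Faster degradation of the mutant after release would be another way of failing to accumulate. Selective removal of its tag outside the cell is conceivable, but nothing here suggests that this substitution would cause it, and I would not spend scarce antibody pursuing it. Three independent cultures at matched density, read within the linear range, are adequate for a contrast as strong as presence against absence.

So yes, use the antibody on the comparison as designed. If you obtain the pattern you describe, I would be confident in concluding that the tyrosine is needed for normal accumulation of this protein in the medium under these growth conditions.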